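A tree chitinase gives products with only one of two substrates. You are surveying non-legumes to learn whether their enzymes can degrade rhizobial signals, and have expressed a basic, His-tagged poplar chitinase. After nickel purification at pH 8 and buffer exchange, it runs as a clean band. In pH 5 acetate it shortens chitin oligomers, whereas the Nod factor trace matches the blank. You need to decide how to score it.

This pattern can come from true specificity, but it also occurs when a capable enzyme is prepared or assayed under unsuitable conditions. Instability near the isoelectric point and an acidic reaction buffer are both plausible causes. Neither a clean band nor chitin digestion excludes them.

Leave the enzyme unscored until you have combined a new extraction, immediate glycerol treatment and a fresh assay at neutral pH.

1. Calculate the pI with the tag included. For a value near 9, work at pH 7.5. Otherwise, choose a pH well clear of it.
2. Break the cells cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole. Raise imidazole to 20 mM for washing and 600 mM for elution, correcting the pH and collecting 1.5 resin volumes.
3. Without delay, add glycerol equal to the eluate volume. Adjust to pH 7.0 with 500 mM sodium acetate, pH 4.0, having tested the amount on protein-free buffer. It takes roughly 0.47 volumes.
4. Estimate concentration from a gel with BSA standards and proceed directly. A large dilution makes dialysis unnecessary.
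5. Assemble 100 µL containing 25 mM potassium phosphate at pH 7.0, 60 µM Nod factor, 0.5% DMSO, 10 µg/mL BSA and 0.25 µg/mL enzyme. Hold this and a matching empty-vector reaction at 37 °C for 12 hours.
6. Shake with 100 µL n-butanol, evaporate the top layer and dissolve the residue in minimal DMSO.
7. Run on C18 with 35% acetonitrile containing 40 mM ammonium acetate. Identify lipodisaccharides or other acylated products by mass spectrometry.

This remedy is demonstrated for a single chitinase, and some relatives work at pH 5. If products are still absent, split one fresh preparation across pH 5, 6 and 7, increase the enzyme while controlling imidazole carryover, and offer other Nod factors before recording a negative.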